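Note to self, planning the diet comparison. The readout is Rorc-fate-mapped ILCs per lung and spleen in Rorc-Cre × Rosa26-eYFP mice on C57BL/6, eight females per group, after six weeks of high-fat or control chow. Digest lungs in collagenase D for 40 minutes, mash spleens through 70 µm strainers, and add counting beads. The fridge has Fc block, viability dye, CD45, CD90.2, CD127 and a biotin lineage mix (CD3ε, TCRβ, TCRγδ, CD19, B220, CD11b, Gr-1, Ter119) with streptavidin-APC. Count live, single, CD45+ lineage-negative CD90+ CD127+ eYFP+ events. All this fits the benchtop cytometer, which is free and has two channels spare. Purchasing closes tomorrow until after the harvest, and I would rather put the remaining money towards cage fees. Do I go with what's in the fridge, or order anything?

Let's ask what else could land in our final gate. Myeloid cells and autofluorescent lung macrophages should mostly disappear through the lineage, CD90 and CD127 gates. Leaving out NK1.1 is useful, since we want to keep former ILC3s that have acquired it. Collagenase D is fairly gentle on these markers, and beads give us counts per organ.

T cells need more thought. A lineage mix like this is adequate when the final marker helps distinguish ILCs from whatever leaks through. Here, however, eYFP records any past Rorc expression, and essentially all αβ T cells expressed it as double-positive thymocytes. Most are also CD90 and CD127 positive, so nothing after the lineage gate removes them. We appear to have three defences in CD3ε, TCRβ and TCRγδ, but they all detect the same kind of receptor complex, and a T cell that downregulates it dims for the relevant antibodies together.

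Would a small leak matter? If we assume a typical 20 million T cells per spleen, just 0.05% escaping gives us 10,000 events, potentially rivalling the population we want. Fate-mapped ILCs are scarce in lung too. A high-fat diet can alter T cell numbers and activation, so the leak might differ between groups and look like a diet effect. We don't know that it will, but this panel gives us little means of telling, and we cannot order later.

We therefore want a T cell marker that stays on when the receptor goes down. Intracellular CD3 would require fixation and permeabilisation, which can cost us eYFP signal. CD5 is a simple surface stain, bright on most mouse T cells and largely absent from ILCs, although it misses some γδ cells.

Let's order a directly conjugated anti-CD5 before purchasing closes, put it in a spare channel well separated from eYFP, and count only CD5-negative events. I am fairly confident that this one vial is worth the money, and the rest can go to cage fees.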